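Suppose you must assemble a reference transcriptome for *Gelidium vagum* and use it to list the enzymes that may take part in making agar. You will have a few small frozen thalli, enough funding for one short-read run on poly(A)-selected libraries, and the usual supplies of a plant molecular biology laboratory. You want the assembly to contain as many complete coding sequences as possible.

**1. Which early choice limits the completeness of the assembly?**

The extraction does. Poly(A) selection of broken RNA loses 5′ ends, and scant input can reduce library complexity. CTAB with lithium chloride looks suitable for such polysaccharide-rich tissue, yet in *G. vagum* it gives roughly a quarter or less of the RNA obtained with guanidine and a silica column, and that RNA is more degraded.

**2. Does this show that agar traps RNA?**

It does not. Trapping by swollen agar is one possibility, and another is that quick RNase inactivation and avoiding precipitation losses matter most. The advantage is known in this species and *Gracilariopsis longissima*, but may not hold in every agar producer. Browns such as *Fucus* do better with phenol-free CTAB.

**3. How should you prepare the thalli?**

Grind them frozen and use the standard RNeasy Plant Mini kit, which lyses in phenol-free guanidine and binds the RNA to silica. Treat with DNase, confirm quantity and integrity, and build the libraries from that RNA.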